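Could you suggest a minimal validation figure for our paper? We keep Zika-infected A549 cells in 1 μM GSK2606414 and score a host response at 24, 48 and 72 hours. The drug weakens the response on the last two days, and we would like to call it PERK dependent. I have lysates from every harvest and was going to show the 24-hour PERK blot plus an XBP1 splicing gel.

Blot phospho-IRE1α and total IRE1α alongside PERK at all three harvests. In this system, expect the drug to partly reduce IRE1α phosphorylation at 48 and 72 hours, just when your effect appears, while 24 hours looks clean. Spliced XBP1 and ATF4 won't reveal this, because they fade while the sensors stay phosphorylated. The evidence is limited, so compare your own phospho-to-total ratios between drug and vehicle each day. Lowering the dose is unlikely to separate the effects. If both sensors drop, say so, and try PERK depletion before claiming dependence.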